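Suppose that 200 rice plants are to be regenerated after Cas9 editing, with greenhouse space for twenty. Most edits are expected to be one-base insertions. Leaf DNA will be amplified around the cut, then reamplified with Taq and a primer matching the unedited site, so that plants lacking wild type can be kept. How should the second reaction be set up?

The design treats a hindered process as an absent one. Whenever rare events leave a lasting, multiplying record, that assumption is unsafe. In mice, a drug-controlled genetic switch can mark mammary cells during pregnancy without any drug, probably through leak, and their descendants all inherit the mark.

Here the rare event is extension of a mismatched primer. Its product carries the primer's sequence, so later copies match perfectly. A fully edited plant may therefore give a band and be discarded.

Because small indels can amplify at the standard 1.5 mM MgCl₂, choose conditions using wild type and sequenced mutants, including a one-base insertion. Run an annealing gradient: at plant loci, 62–65 °C with 16–30 cycles can suffice. Laboratories have mixed success with heat alone, so also titrate MgCl₂ from 0.75 to 1.5 mM, sampling 0.8–1.0 mM closely at constant dNTPs. Adopt a setting that repeatedly amplifies only wild type, and sequence plants that give a first product but no second.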